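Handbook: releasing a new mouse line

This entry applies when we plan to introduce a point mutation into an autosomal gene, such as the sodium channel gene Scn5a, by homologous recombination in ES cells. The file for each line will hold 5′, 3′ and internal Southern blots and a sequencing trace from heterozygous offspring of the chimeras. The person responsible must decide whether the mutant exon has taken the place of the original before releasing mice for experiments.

Every sample in that file contains an untargeted chromosome, which would mask a normal copy left on the targeted one. A tandem duplication much larger than the Southern fragments can leave such a copy while every band looks correct.

1. Collect DNA from the final line, because a duplication could arise after the ES clone was screened.
2. If you have a known homozygote, sequence across the mutation with primers that amplify both versions. Clean replacement leaves only mutant sequence, and needs no further test for a retained copy.
3. Otherwise, measure the mutated exon in heterozygotes by quantitative PCR, detecting both versions, against a reference on another autosome. Dosage reveals what fragment sizes miss.
4. Calculate copies as 2 × (carrier target/reference) ÷ (wild-type target/reference). Expect two for replacement and three for a retained copy.
5. Repeat any abnormal result on fresh DNA, to exclude a bad sample.
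6. Release the line if the homozygote lacks normal sequence or heterozygotes have exactly two copies. If the abnormality repeats, derive the line from another clone.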